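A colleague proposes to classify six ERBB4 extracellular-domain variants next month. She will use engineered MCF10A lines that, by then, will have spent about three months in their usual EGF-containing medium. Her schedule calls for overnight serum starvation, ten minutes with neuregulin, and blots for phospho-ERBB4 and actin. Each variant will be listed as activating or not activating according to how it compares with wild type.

A single pulse experiment is what most laboratories would reach for, but in these cells it produces false negatives. S303F and E452K both promote growth with neuregulin, and both would land in her "not activating" column. The main revision is to rename that column "undetermined" and retest everything in it after prolonged deprivation.

For the retest, she should keep variants and wild type in EGF-free medium with 10% serum for eight days, in parallel dishes with and without 50 ng/mL neuregulin-1β. S303F exceeds wild type under these conditions and should be her positive control. A negative tells her nothing if that control also fails.

Two smaller changes are needed. Actin alone cannot distinguish a more active receptor from a more plentiful one, so she should also probe total ERBB4 and compare phospho/total ratios in each medium. Her cultures will also be too old, since wild-type expression fades over ten or more weeks in EGF while S303F expression persists. She should thaw early, matched passages and add the eight-day cultures to next month's schedule.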